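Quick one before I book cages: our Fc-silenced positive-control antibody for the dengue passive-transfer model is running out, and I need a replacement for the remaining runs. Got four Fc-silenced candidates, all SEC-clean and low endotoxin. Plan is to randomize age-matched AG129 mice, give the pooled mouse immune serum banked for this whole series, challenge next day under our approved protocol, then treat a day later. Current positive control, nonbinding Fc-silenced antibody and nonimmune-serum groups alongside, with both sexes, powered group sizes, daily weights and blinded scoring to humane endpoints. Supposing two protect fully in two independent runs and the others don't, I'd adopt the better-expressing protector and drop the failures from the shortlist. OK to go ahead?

By the time a candidate is injected, the mouse has carried immune serum for two days and virus for one. Serum antibodies are coating virions and promoting uptake through Fc receptors. The candidate must limit further rounds of infection by neutralizing virus, competing with enhancing antibodies, or both. Protection can therefore depend on how its epitope overlaps with the specificities in that particular serum.

That raises the possibility that a winner would fail against another serum, or that a discarded antibody would succeed. This would matter when ranking general therapeutics. Here, however, the pool is banked for the whole series, and the purpose is to find a positive control for those same runs. Each candidate meets the competitors and stage of infection it will face in later use, so dropping failures from this shortlist is justified.

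Residual Fc activity could worsen disease, and rapid clearance could let the virus rebound, but either would show up as incomplete protection if it mattered at this dose. Aggregates and endotoxin could distort weight loss, but both have been checked. The nonbinding antibody controls for nonspecific treatment effects, and comparison with the nonimmune-serum group shows whether the stored pool still enhances disease. The current positive control confirms that rescue is achievable in each run and links the replacement to earlier results. The interferon defects of AG129 mice limit extrapolation to people, which this decision does not require.

Full protection could conceal a potency difference between the two winners. A positive control only needs to work reliably at the chosen dose, though, and two independent successes reasonably support that. Expression yield is a sensible tiebreaker when supply is the problem.

None of these risks seems likely to mislead this choice, and confidence in the design is high. Go ahead and book the cages as planned, adopting the better-expressing protector if the results come out as described.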